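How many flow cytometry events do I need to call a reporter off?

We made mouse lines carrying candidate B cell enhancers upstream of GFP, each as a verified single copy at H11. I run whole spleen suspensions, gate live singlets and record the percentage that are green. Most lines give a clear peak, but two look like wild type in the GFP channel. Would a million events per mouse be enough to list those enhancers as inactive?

No number of events will settle it with that panel. Your live gate will fill with other splenocytes even if B cells are missing or have changed identity. Correct targeting and green cells in other lines tell you nothing about the B cells in these two.

Add anti-CD19 in a colour well separated from GFP. Run age-matched mice from both lines beside a positive line and wild type, recording B cell numbers, CD19 intensity and GFP within the CD19 gate.

Green CD19-positive cells mean the enhancer is active. A normal CD19 population without GFP supports "no detectable activity in splenic B cells at this age." If CD19 is missing too, report "inconclusive."

For that last outcome, confirm that the same antibody mix worked on the controls, then try B220 and an independently derived line. Absent CD19 alone does not show that cells died or that your construct harmed them.

List the three categories separately with mouse counts, and calculate your hit rate over every line tested.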